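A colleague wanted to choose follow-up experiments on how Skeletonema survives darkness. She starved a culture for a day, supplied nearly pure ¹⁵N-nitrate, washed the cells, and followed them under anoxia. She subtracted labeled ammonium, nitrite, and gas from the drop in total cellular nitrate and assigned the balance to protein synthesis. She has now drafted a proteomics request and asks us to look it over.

The request should wait, because the balance may simply be unlabeled product. A day of starvation can leave enough old nitrate that the refilled store is only about half labeled, and her subtraction assigns everything made from that old nitrate to protein. She should measure f = ¹⁵N-nitrate / total nitrate in washed cells frozen at time zero, divide each product's excess ¹⁵N gain by f, and repeat the subtraction. Only a remainder larger than its uncertainty would justify pursuing another sink, and assimilation would still need to be measured directly.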